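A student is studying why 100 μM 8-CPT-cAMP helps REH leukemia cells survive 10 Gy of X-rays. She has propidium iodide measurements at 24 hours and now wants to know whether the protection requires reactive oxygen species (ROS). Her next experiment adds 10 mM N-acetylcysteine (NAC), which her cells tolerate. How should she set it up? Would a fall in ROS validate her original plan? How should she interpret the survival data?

**How should she set it up?**

She should replace NAC with ascorbate and first test vehicle, agonist, ascorbate and both without irradiation. If the pair kills clearly more than either component, she needs another scavenger. Otherwise, she gives 100 μM ascorbate for one hour, adds agonist and irradiates 45 minutes later, keeping unirradiated matches for all four treatments.

**Would a fall in ROS validate her original plan?**

No. Although tolerated separately, NAC and 8-CPT-cAMP at her doses together kill about a third or more of unirradiated cells. This apoptosis mimics lost protection. It appears unrelated to scavenging, because ascorbate removes ROS without causing it. Subtracting the background cannot repair the experiment.

**How should she interpret the survival data?**

Once the unirradiated pair proves harmless, she calculates killing as 1 − (irradiated viability / matched unirradiated viability). Protection is the decrease caused by the agonist. She checks ROS suppression with CellROX Green two hours after irradiation. If ROS falls, persistent protection argues against dependence, while reduced protection supports it, pending a second compatible scavenger.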